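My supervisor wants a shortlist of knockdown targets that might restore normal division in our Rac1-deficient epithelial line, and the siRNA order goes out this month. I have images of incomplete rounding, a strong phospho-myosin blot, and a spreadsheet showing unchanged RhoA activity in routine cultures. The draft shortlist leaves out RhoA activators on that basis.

I can't drop those candidates yet. Without Rac1, RhoA may surge only before mitosis, and the other cells in a routine dish would swamp that signal. Before ordering, I'll remeasure mutant and control in G2, using around 9 µM RO-3306 for 16–20 hours, alongside asynchronous and double thymidine samples. I'll check that DNA profiles match and lyse while the cells are still arrested. If three independent runs show excess activity in G2, activators such as GEF-H1 belong on the order. Any rescue must also hold in unsynchronized divisions.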